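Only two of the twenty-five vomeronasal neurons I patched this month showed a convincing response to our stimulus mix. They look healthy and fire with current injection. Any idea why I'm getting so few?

Two in twenty-five may well be normal. Each vomeronasal neuron expresses one or a few of roughly 300 receptors, so a defined mix often activates only a few percent of cells, and even urine activates a minority. Your 8% is also compatible with a true rate of about 1 to 26%.

You may be missing some responses, though. Sensory currents are often just a few picoamps and can run down in whole-cell. Screen in loose patch, where those currents produce obvious firing, using three 5 to 10 second applications about a minute apart, plus a vehicle control. When you do go whole-cell, include ATP and GTP, use a high-chloride internal and average repeats.

Next, consider which cells you're choosing. A neuron with a severed dendrite can still fire with current injection, so pick deeper cells with a dendrite you can follow to the lumen, and avoid the immature margins. Layer matters too, as apical V1R cells favour small molecules such as sulfated steroids, while basal V2R cells favour peptides and proteins.

Delivery is the other candidate. Aim at the knobs, check with dye that the stream reaches them, and use fresh aliquots, with low-binding tubes for peptides.

The quickest way to separate these is to test 20 to 30 cells in loose patch with your mix, pooled urine at 1:100 and 50 mM potassium through the same outlet. If potassium fails, fix delivery. If potassium works but urine almost never does, suspect damaged or obstructed dendrites. If urine drives roughly a fifth to a third of cells, the preparation is fine and your mix is either narrowly tuned or too dilute, which a tenfold higher concentration will help distinguish.

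If the rate stays near 8%, ten responders will cost about 125 recordings. At that point I'd find them by calcium imaging first and patch only those cells, or use a reporter line if you know the receptor.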